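A total can hold steady while its components change. Muscle cells lacking a matrix protein can contain their usual amount of a receptor although much less sits on the surface, where signals arrive. Counting internal and surface receptors together hides the shift. Equal totals need not mean equal parts.

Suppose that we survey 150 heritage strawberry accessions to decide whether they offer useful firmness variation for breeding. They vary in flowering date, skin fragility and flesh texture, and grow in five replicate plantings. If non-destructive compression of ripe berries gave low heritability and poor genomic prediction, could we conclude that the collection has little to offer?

Compression also reports on several components at once, so it may conceal differences among them.

- Total receptor corresponds to the whole-berry reading.
- Surface and internal pools correspond to skin and flesh.
- The missed shift corresponds to overlooked inherited variation.

This explanation is untested in strawberry, but rejecting the collection could discard valuable parents. We could conclude only that this instrument detects little genetic signal.

Separate hand scores can detect much more. Have jointly trained assessors rate skin and flesh on nine-point scales, using three freshly picked berries per plot, and adjust for date and assessor. Judge the collection on both scores unless compression matches their heritability and predictive ability.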